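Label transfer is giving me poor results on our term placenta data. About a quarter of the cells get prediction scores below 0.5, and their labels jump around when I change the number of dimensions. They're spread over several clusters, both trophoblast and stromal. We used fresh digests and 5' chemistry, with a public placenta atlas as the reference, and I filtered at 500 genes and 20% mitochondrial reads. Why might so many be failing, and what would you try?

My best bet is that these are low-quality or ambient-contaminated cells, since the failures span unrelated lineages. Term placenta digests release plenty of syncytial and blood RNA, and your filters will pass some damaged cells. Next I'd suspect doublets, then reference mismatch, especially if the atlas is first trimester or single-nucleus. The 5' chemistry alone is less likely to explain it.

To separate these, compare low and high scorers within each cluster for gene counts, mitochondrial fraction and scDblFinder score, and inspect their top two predicted labels. Low complexity with CGA, CSH1 or hemoglobin in stromal cells suggests background, so run CellBender or SoupX on the raw matrices and tighten filters per sample. High counts with two complete lineage programs suggest doublets, which you should remove.

Healthy cells split between neighboring subtypes mean the labels are too fine, so merge them or transfer broad lineages first and subtypes afterward. Healthy cells with their own coherent markers may be missing from the atlas. In that case, try a term, whole-cell reference that includes decidua, with matching normalization and 30 dimensions.

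If scores stay low, annotate clusters manually and leave ambiguous cells unassigned. Plot scores by donor before rerunning anything, because one slow or harsh digest could account for much of the problem.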